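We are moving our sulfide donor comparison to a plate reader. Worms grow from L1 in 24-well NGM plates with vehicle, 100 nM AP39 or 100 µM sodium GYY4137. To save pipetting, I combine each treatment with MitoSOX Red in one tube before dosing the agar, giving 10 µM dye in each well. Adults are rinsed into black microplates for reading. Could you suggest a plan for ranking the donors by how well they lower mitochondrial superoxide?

Your GYY4137 shares a tube, and then a well, with the dye. At these doses it can quench MitoSOX, so it could win your ranking merely by leaving worms unstained. AP39 appears compatible at nanomolar doses, but evidence for both donors is thin.

Run worm-free seeded wells first, with vehicle and each donor, both with and without dye, copying your mixing order and timing. Compare color and fluorescence, then repeat in buffer with xanthine and xanthine oxidase, since unoxidized probe is faint. For each donor, calculate (dye with donor − donor alone)/(dye with vehicle − vehicle alone). Values below one beyond replicate spread rule out co-exposure.

Drop the premix and put every group on the same schedule. Treat without dye, wash three times in M9, and stain in darkness on donor-free agar just long enough for a clear vehicle signal. Clear the gut for an hour on reagent-free seeded plates before reading. Pilot this, as effects may fade after withdrawal. Before trusting the ranking, check membrane potential and confirm decreases with an independent redox sensor.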